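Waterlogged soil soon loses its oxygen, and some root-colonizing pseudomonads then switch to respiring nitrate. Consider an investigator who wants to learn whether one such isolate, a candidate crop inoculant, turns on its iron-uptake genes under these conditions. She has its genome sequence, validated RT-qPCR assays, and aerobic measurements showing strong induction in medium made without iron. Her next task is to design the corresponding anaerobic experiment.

Keep iron in the medium, and restrict access to it with calprotectin, a protein that binds Fe(II). In Pseudomonas aeruginosa respiring nitrate, this treatment allows growth and raises PrrF and pvdS by tens of times or more. Medium lacking iron brings growth close to a standstill and leaves both near baseline. Weak growth and iron-poor cells are thus no proof of a starvation response. The likely, unproven reason is that nitrate respiration demands so much iron that deprived cells cannot respond, which also argues against pre-starvation.

Both arms receive defined medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM copper, and 0.1 µM nickel. Tight metal binding also requires 1 mM calcium. Transfer the protein into 20 mM Tris, 100 mM NaCl, pH 8.0, and calculate the molar heterodimer concentration as A280/18,450 for a 1 cm path.

Start cultures at OD600 0.05 from a metal-replete preculture. Use oxygen-purged, stoppered vials of acid-washed glass, since plastic may admit oxygen outside a chamber. For P. aeruginosa, add 10 µM calprotectin or an equal volume of buffer, and harvest after about 8 hours at 37°C.

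Results differ among laboratories, and transfer to a soil isolate must be checked. At the isolate's own growth temperature, compare 0, 10, and 20 µM, then adopt the smallest dose that induces PrrF while colony counts keep climbing.

A successful culture grows while inducing PrrF, feoB, and phuR, or their equivalents. Elevated nirS or hemN relative to aerobic cells confirms anaerobiosis. Other familiar signs are unreliable: total iron may change little, pvdA may stay flat, pyoverdine may be absent, and antR may rise instead of falling.

Finally, measure znuA and mntH2 where present. Calprotectin sequesters zinc, manganese, and nickel too, so iron cannot be assumed to explain every change.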